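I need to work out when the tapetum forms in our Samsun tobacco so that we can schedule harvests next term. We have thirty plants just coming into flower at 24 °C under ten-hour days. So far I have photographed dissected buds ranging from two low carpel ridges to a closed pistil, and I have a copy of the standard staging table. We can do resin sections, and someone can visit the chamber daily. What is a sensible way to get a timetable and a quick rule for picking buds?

The usual approach is to match the carpels to the table and read off the anther stage, treating unfused carpels as evidence that no tapetum exists. That fails because closure is slow. Under short days, the inner tapetum is present roughly two days before the tips fuse, so waiting for fusion would make your harvests late. That estimate has a narrow basis in one cultivar, and development can run much faster under other lighting, so build your own timetable.

First, divide the plants into a harvest set and an intact set. For every harvested cyme, record flower positions and corolla lengths. Section the young buds and score carpels, inner tapetum and outer tapetum separately within each. This pairing matters more than anything else. Accept fusion only when the two epidermises are no longer distinct.

Second, record pistil length, taking it from sections below 3 mm.

Third, follow corolla lengths daily on the intact set. Pick a reference length R in the exponential phase. With lengths L1 and L2 on either side of R at times t1 and t2, the crossing time is t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1). Gaps between successive flowers' crossing times are plastochrons. Keep a separate mean for each position, as they can double along the cyme. This dating works only if successive flowers grow at similar exponential rates.

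Fourth, compute each harvested cyme's plastochron index as n + ln(Ln/R)/ln(Ln/Lnext), where n numbers the youngest flower longer than R, and Ln and Lnext are its corolla length and its younger neighbour's. Turn index differences into days to align the cymes, then count back one plastochron at a time to date younger buds. Allow about a day of uncertainty.

Finally, graph each marker against age and pistil length, including buds that contradict the table. Discard any picking cue seen on both sides of tapetum onset, and harvest within the pistil lengths that bracket it.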